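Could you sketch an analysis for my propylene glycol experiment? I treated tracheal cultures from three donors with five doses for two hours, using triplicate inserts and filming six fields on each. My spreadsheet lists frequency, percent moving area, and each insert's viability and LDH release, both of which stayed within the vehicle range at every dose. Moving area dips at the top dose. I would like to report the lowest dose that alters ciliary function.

Frequency and moving area are calculated from the same flicker in the image, so neither can independently vouch for the other. That matters when a dose destroys the epithelium, because both may remain substantial or rebound. Your viability and LDH results show that the filmed tissue survived every dose, so an ordinary analysis of all inserts is appropriate.

Start by taking frequency from fields where moving area clears the background noise and you can see cilia beating. Label frequency elsewhere as not quantifiable, but keep those fields in the area analysis.

Next, reduce the six fields to one mean per insert for each endpoint. Model each endpoint with dose as a factor and donor as a block, and compare doses with matched vehicle using Dunnett's adjustment. Plot the donors individually to see whether they agree.

Finally, report the lowest dose with an effect and the highest without one, with effect sizes and intervals. If the dip at your top dose holds up, read it as impaired ciliary activity in living tissue.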